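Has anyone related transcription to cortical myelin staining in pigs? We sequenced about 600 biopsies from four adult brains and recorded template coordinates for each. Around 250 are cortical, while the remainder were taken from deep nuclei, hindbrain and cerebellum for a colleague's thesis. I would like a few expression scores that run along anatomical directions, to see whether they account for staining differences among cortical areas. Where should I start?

Gradients in the relatively homogeneous cortex may continue through the whole brain, so your colleague's biopsies can reveal directions that your 250 would define poorly. Train on all 600. Adjust for animal without normalizing structures separately, then fit partial least squares from expression to standardized (|x|, y, z), cross-validating the component count. Subset to cortex only once you have scores, average them by area, and regress staining on them together. Treat the benefit as unproven in pigs, and check it by bootstrapping the R² difference against training on cortex alone.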